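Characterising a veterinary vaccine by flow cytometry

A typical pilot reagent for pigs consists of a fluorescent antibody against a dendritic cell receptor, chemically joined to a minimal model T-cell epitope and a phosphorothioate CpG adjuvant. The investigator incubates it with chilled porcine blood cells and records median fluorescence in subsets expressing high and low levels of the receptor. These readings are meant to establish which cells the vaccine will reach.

Receptor expression alone cannot predict the answer, because anything attached to an antibody may have its own affinity for cells. A minimal epitope can bind dendritic cells even on ice, and CpG can make an irrelevant antibody stain almost like the targeted one. The essential control is therefore an isotype bearing comparable amounts of both cargoes.

Titrate this control, the vaccine and the cargo-free antibody, and work below saturation. Pretreat cells for 15 minutes with unlabelled antibody (100 µg/ml), free epitope (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM), singly and together, since one interaction may conceal another. For each subset, divide the fall in median fluorescence by the unblocked signal above background.

Inhibition by free epitope calls for a longer peptide or, better, a genetic fusion with the whole antigen. Verify that the replacement is fully blocked by unlabelled antibody, and repeat after adding CpG. Peptide binding is documented only narrowly, in mice, and must be tested in pigs. Finally, assess uptake and priming in animals against the loaded isotype, since staining predicts function poorly.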